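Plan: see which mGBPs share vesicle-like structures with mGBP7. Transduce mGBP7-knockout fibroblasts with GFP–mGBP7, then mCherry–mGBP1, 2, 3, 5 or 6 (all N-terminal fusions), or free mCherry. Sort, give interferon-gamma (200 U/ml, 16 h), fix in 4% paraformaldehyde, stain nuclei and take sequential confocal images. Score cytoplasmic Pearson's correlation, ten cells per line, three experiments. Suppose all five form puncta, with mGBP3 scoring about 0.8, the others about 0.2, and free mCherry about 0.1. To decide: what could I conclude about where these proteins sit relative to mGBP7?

The tags are N-terminal, leaving the C-terminal prenylation motifs of mGBP1, 2 and 5 free for membrane targeting. Could GFP and mCherry themselves send their partners to different places? That is unlikely here, because mGBP3 carries the same mCherry and overlaps strongly with GFP–mGBP7. Free mCherry scores only 0.1, so the tag does not create that overlap, and all five fusions still form puncta. The differences therefore follow the mGBP attached.

I would conclude that, in these interferon-treated fibroblasts, mGBP3 largely shares vesicle-like structures with mGBP7, whereas mGBP1, 2, 5 and 6 mainly occupy separate ones. This is colocalisation at confocal resolution, which does not require direct binding.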